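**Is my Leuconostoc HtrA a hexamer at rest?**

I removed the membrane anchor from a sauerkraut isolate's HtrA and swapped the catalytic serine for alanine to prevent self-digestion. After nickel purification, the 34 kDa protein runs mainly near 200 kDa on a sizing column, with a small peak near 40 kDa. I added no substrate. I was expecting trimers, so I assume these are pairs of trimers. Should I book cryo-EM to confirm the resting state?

**Accepted answer**

Put the serine back first. An HtrA that is naturally monomeric can purify largely as hexamers once that residue becomes alanine. This rests on limited evidence, but a direct comparison will tell you whether it applies.

Prepare otherwise identical wild type under native conditions, saving every column peak. It may well survive without inactivation. Look for a full-length gel band and cleavage of β-casein, using 10 µM of each at 37°C. Run wild type and mutant at matching loads of 10, 50 and 200 µM, sample pH 6 to 9, and reinject the peaks to look for slow exchange. Apparent mass divided by 34 kDa estimates the subunit count, with light scattering resolving doubtful values.

Take your answer from the intact, active, substrate-free wild type. Gram-positive ectodomains need not be trimers, and your small peak could be healthy monomer. If only the mutant forms hexamers, say so, although they might still resemble a substrate-bound state.

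Refolding away bound peptides cannot exclude an effect of the mutation. Cryo-EM cannot either, and could give a beautiful hexamer map while overlooking the monomers.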